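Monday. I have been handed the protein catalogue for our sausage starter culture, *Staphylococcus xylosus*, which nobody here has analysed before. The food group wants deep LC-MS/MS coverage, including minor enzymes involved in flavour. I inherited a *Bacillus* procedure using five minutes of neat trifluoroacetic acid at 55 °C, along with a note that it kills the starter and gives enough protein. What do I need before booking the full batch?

I need peptide identifications from this species. Death and protein yield can both look convincing in *S. aureus* while acid extraction misses most of the peptides that bead-beating reveals. I don't know whether *S. xylosus* behaves likewise, and success with another Gram-positive cannot tell me.

I'll split one culture between acid and bead-beating, three preparations each, keeping peptide loads and acquisition identical. Match-between-runs stays off because borrowed identifications would hide losses. I'll compare fully cleaved peptides, precision and proteins with at least two peptides, and use acid only if it keeps pace.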